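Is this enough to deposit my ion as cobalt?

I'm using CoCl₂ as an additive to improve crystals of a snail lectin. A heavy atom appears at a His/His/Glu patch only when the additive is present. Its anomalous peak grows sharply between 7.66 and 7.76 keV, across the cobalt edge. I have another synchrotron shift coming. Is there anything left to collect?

Yes, you need the zinc edge. You have shown that some cobalt is there, but a mixture would also jump. Zinc from tubes, reagents or the protein binds such patches tightly and could be the majority, even though the site needs your additive.

Take fluorescence spectra at about 12 keV, with and without additive, and scan the candidates' edges. Then, on a single crystal at low dose, repeat your cobalt pair, add 9.60 and 9.70 keV for zinc, and straddle the edge of any other metal seen.

Using shared phases and resolution, convert each anomalous peak to A = f″(S) × site peak / mean ordered-sulfur peak. Sulfur's f″ is about 0.6 near cobalt's edge and 0.4 near zinc's. Each metal's occupancy is roughly the rise in A across its edge divided by 3.4. Look for the rise, because cobalt gives a peak at both zinc energies.

If both edges show rises, deposit a mixture. Cobalt alone requires adequate data with no competing rise. Until then it is provisional, however well it refines.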